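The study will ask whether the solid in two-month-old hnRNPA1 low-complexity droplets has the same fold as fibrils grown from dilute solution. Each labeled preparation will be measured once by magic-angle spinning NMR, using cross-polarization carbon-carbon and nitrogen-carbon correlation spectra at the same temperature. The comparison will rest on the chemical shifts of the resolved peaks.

Standard fingerprint comparison applies. Aged droplets can mislead when mobile-protein INEPT intensity is used to judge solidification, since in a FUS fragment it grows over weeks despite solid being present. Experience differs by laboratory, so kinetic studies should test for that. Here only the solid's peak positions enter the analysis.

We will reference both datasets identically, overlay them, and compare each shift difference with the linewidths. We will report matching patterns as support for a shared fold, and widespread differences as evidence of distinct structures.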